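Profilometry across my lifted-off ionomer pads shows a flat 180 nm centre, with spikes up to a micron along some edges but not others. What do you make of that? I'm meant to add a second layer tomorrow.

Those are most likely liftoff fences: ionomer dried up the resist sidewall and stayed standing after the resist dissolved. They break off along some edges and survive on others, and spinning can load one side more heavily. The flat centre suggests the pad itself is fine, but I would deal with the spikes first, since a similar second layer won't bury them and may leave pinholes beside them.

Here is what I'd do today:

1. Rescan an affected edge in the opposite direction at minimum stylus force. A spike that changes sides is a stylus artefact and needs no treatment. One that stays put is real, and a height near your resist thickness supports a fence.
2. Look in darkfield, or by tilted SEM on a spare. Thin bright lines suggest fences, while broad flaps are torn film folded back onto the pad. If the bad edges share an orientation relative to the wafer centre, spin flow is contributing.
3. On a spare, try a water jet, then 5 to 10 seconds of gentle sonication in water. If necessary, wipe lightly with a wet cleanroom swab. Avoid alcohols, which can swell or dissolve the ionomer, and do this before any anneal toughens the fences.
4. Profile again to confirm that the spikes are down and the centre is still 180 nm.

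For tomorrow's layer, if you are spinning Nafion over only 1 to 2 µm of resist, try 15 to 20 µm, such as AZ 4620. The coating arrives as a liquid far thicker than 180 nm, so it can submerge a shallow step and dry as a sheet that tears. Deep wells help isolate each pad as it dries. They may still leave rims or hold more liquid, so check edges and thickness, especially on your smallest pads. An undercut resist profile is another way to discourage fences.

If the design allows, make the openings 5 to 10 µm larger on each side so the edges don't stack. Run one test piece first, because both the developer and the new dispersion can attack the first layer. Annealing after cleanup helps it survive, typically at 120 to 140 °C for 10 to 30 minutes for Nafion, if everything underneath tolerates that.

If the fences won't move, you can proceed where only the pad centre matters. If the second layer must seal the edges, remake the pads with thick or undercut resist, whichever tests cleaner, or blanket coat and pattern by masked plasma etching.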